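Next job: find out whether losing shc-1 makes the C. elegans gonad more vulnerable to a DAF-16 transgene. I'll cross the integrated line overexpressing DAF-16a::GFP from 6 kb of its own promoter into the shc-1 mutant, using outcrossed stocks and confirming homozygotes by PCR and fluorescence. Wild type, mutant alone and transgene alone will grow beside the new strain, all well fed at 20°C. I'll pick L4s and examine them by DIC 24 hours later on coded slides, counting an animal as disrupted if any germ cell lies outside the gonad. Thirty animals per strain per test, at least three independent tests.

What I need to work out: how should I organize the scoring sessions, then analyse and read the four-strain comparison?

Overexpressed DAF-16::GFP may do things that native DAF-16 never does, but your question is about vulnerability to the transgene, and the transgene-only strain measures its baseline damage. That concern would matter only if you extended the claim to endogenous DAF-16. Different growth rates could also skew the comparison, although picking L4s by vulval morphology largely removes that problem.

Score all four strains in every session, on coded slides in shuffled order, staggering picking so each is examined at 24 hours. Mount small batches gently, inspect both arms through the full depth, and score by DIC before viewing GFP. Count each animal once, and record deaths and unscorable animals by strain.

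Plot the proportion disrupted in each test. Compare the combined strain with transgene alone and mutant alone using logistic regression with test as a block, penalized if controls have zero counts. Report percentage-point differences with confidence intervals, asking whether the transgene adds more disruption in the mutant than in wild type. If it does, losing shc-1 sensitizes the gonad to the transgene. A rate near that expected from the two separate effects suggests independent damage, while one matching transgene alone means no detectable sensitization.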